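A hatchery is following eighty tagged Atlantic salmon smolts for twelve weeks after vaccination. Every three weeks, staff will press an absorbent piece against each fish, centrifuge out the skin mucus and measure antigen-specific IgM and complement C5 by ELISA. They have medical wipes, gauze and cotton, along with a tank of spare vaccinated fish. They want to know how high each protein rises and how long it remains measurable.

Let C(p) be the concentration of protein p in mucus. Filtering and spinning pass a fraction f(p), and material m releases a fraction r(m,p). Apart from assay noise, the reading is

Y(m,p) = C(p) × f(p) × r(m,p).

Crucially, r depends on both material and protein. Wipes tend to preserve salmon IgM but lose C5, gauze tends to do the reverse, and cotton loses both, presumably through binding. Using one material throughout therefore does nothing to bring r near one. A constant r preserves rankings, but if it were one half, concentrations would be halved and fish below twice the detection limit would appear negative.

To isolate r, we need the same mucus processed without absorbent, which reads Y(0,p) = C(p) × f(p). Dividing cancels both unknowns:

Recovery (%) = 100 × Y(m,p) / Y(0,p).

The procedure follows from this ratio.

1. Scrape about twenty spare fish, and split each sample into four 300 µL aliquots so that C is shared.
2. Load them into 0.45 µm centrifugal filters with comparable amounts of wipe, gauze or cotton, leaving the fourth without absorbent.
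3. Spin all at 13,000 × g for ten minutes at 4°C so that f is shared.
4. Assay both proteins, keeping matched aliquots on one plate. Convert optical densities with a standard or reference dilution curve before dividing.
5. For each protein, choose the material with high, consistent recovery in weak and strong samples. Use one material only if it passes for both.

Wipes for IgM and gauze for C5 are only starting choices. The evidence is thin, particularly for gauze on live fish, and gives no correction factor. Confirm adequate yield without skin damage, and retest new brands.

At sampling, lay separate 2.5 × 7 cm pieces on untouched skin at fixed positions for about fifteen seconds. Keep them in separate filter tubes on ice, spin within two hours, and freeze the labelled, unpooled filtrates at −80°C.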